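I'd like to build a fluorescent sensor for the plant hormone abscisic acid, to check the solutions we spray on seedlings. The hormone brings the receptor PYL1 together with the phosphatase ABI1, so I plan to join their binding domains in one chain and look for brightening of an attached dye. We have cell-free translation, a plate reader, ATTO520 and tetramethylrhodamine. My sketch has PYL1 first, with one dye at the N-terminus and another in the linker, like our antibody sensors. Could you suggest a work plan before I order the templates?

Order two templates, one for each domain order, and give each a single dye site.

Your response is fluorescence with hormone divided by fluorescence without it. A second dye can help antibody sensors, but in rapamycin sensors made by linking FRB and FKBP12, a second dye in the linker lowers that ratio. Extra quenching helps only if binding releases it, and light that ignores the ligand pulls the ratio towards one. Order matters in that pair too, with a single N-terminal dye responding more when FRB comes first.

1. Count the tryptophans in the exact fragments you will use. Make the richer domain first in your starting design, and reverse the order in the other template.
2. Give both a short N-terminal tag, followed by a short flexible spacer. Eight residues after the tag and about fifteen between the domains work for the rapamycin sensor and are a reasonable place to start.
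3. Incorporate one ATTO520 into the tag during translation, and leave the linker unlabelled.
4. Purify both proteins and dilute them to equal concentration in the same buffer.
5. Read them side by side, each with saturating abscisic acid and with the matching solvent alone.
6. Divide each protein's hormone reading by its solvent reading, and compare the two ratios.

You may ask whether this is sure to give a good sensor. It isn't. You can rely on the single-dye and FRB-first advantages for purified FRB and FKBP12 in albumin-containing buffer, although even the best version, with ATTO520, brightens only about 1.5-fold. Carrying those preferences over to plant proteins is only worth a try, and tryptophan count isn't an established predictor of the better order. The direct comparison tells you which order suits your pair, so make both and keep the one with the larger fold change.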